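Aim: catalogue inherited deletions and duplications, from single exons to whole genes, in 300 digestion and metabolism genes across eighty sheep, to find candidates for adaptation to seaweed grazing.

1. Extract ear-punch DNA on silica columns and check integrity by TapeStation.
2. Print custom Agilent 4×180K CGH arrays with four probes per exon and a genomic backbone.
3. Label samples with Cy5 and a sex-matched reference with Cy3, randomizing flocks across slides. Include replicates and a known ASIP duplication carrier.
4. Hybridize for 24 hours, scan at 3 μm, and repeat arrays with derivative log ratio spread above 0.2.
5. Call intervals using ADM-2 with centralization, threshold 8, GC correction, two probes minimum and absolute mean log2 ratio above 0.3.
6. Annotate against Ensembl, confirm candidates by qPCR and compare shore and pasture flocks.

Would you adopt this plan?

Your smallest targets set the hardest test for this design, so it helps to work out what a single-exon change would score. The ADM-2 score behaves roughly like the mean log2 ratio multiplied by the square root of the probe count and divided by the noise. A heterozygous duplication ideally gives 0.58. With four probes and noise near your 0.2 limit, it scores roughly 6, below your threshold of 8. Even at noise of 0.15 it falls just short, and real ratios are usually compressed. A heterozygous deletion ideally scores roughly 10 at the noise limit, so it has a much better chance.

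The two-probe minimum and 0.3 cutoff cannot rescue those duplications, because they only filter intervals that have already passed the score threshold. Probe weighting will shift my estimates, but the catalogue risks favoring losses and long events. The ASIP duplication spans a large region and could pass comfortably while single-exon gains go undetected. Likewise, qPCR of candidates removes false calls without revealing missed ones.

Other concerns carry less weight. Ear tissue is a suitable source for inherited variants and is less affected by twin chimerism than blood. GC correction and qPCR address the main artifacts of fixed dye labeling, while randomization protects the flock comparison from slide effects. Centralization is reasonable with a mostly diploid backbone. Space is no obstacle either, since roughly ten exons per gene would use only about 12,000 of your 180,000 features.

I would adopt the plan with two changes before printing the full batch. First, increase coverage to roughly fifteen distinct probes per exon, extending into nearby intronic sequence where necessary. Second, set the calling threshold from a pilot, using self-versus-self hybridizations to measure false calls and exon-sized probe subsets within a confirmed three-copy region to measure sensitivity. I am fairly confident that the current settings risk missing many single-exon duplications, although the proportion depends on your actual noise.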